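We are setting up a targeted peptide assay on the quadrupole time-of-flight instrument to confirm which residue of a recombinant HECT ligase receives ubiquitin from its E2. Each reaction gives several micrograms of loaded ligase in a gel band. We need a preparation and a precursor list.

1. Target cysteine and serine peptides carrying 114.0429 Da, including charges three and four. Lysine-only lists miss remnants that can survive boiling and in-gel trypsinolysis of plentiful conjugates.
2. Leave out thiol reductants, which break thioesters, and iodoacetamide, which can imitate the remnant.
3. Process a ubiquitin-loaded E2 and its active-site serine mutant alongside, with ATP-free controls, because survival is sparsely documented.
4. Use room-temperature SDS for weak bands, since heating can cost signal.
5. Before dismissing a missing site, consider brief digestion at pH 5 to limit hydrolysis. Check this unproven option on both E2s.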